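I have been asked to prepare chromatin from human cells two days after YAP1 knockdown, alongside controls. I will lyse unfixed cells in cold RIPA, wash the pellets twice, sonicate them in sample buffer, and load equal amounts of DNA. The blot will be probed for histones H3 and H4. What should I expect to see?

I'm measuring what remains after extraction, and extraction can make a loosely attached component seem absent. EDTA can similarly erase a probe's labelling of bacteria, possibly by peeling away their surface layers. YAP1 itself can wash off chromatin in RIPA, though labs' results differ. A blot for it would call for DSP crosslinking before lysis, checked against untreated cells and imaging.

But that loss requires a weak attachment, and my targets are core histones, with DNA wrapped around them. They stay pelleted through these washes. I expect strong, similar bands in both conditions, since I'm loading by DNA. I'll run the native preparation as written, without a crosslinker.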